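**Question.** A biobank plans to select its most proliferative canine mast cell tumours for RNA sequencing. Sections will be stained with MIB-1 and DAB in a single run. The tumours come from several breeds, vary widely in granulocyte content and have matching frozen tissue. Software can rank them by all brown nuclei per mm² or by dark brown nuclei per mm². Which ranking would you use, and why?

**Model answer.** Batch variation is the obvious concern, but all sections share one staining run.

The real issue is that one stain will decide membership of a group. A marker can appear on more kinds of cell than its reputation suggests, so a permissive rule overcounts. When stromal cells from rat fat are reprogrammed to make myelin, the marker O4 also appears on incompletely converted cells and flatters poor recipes.

Here granulocytes could flatter inflamed tumours, so the biobank would sequence inflammation while believing it had selected rapid division.

I would use the dark nuclei. Granulocytes often stain weakly and nonspecifically, and counting only strong nuclei per mm² appears to reduce the resulting inflation. I would start below 70 on a scale from 0 (darkest) to 255 and tune the limit on inflamed slides. Since this class isn't proven tumour-specific, I would flag scores as unreliable wherever inflammatory cells exceed 10% of tumour cells.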